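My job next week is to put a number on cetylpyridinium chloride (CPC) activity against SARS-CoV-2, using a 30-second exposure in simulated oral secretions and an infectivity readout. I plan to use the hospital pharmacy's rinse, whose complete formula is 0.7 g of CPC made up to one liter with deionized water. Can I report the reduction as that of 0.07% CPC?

I would hesitate if this were a preserved commercial rinse. Benzoate blunts CPC against this virus in vitro, so I would then need CPC on its own, followed by each suspect additive in turn. But this formula is just CPC and water, and 0.7 g per liter is 0.07%. The rinse already is the active alone, and I have nothing to add back. I'll run it with the normal controls, subtract the treated log10 titer from the control's, and credit the reduction to CPC under those conditions.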